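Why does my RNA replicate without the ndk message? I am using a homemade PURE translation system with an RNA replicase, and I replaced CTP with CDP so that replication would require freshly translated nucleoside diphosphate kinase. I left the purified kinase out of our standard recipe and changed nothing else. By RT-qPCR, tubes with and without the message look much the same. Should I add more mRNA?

**Best answer:** More mRNA will not remove that background. Your stocks probably contain host kinase, and trigger factor is the first suspect. It can stay highly contaminated even after stringent repurification, and translation works without it, so drop it.

Then give every remaining tagged protein two affinity passes with stringent washes, and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100, removing both afterwards. Expect to make less protein. This experience comes from a single lab, so repeat your comparison with and without message to confirm the fix.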